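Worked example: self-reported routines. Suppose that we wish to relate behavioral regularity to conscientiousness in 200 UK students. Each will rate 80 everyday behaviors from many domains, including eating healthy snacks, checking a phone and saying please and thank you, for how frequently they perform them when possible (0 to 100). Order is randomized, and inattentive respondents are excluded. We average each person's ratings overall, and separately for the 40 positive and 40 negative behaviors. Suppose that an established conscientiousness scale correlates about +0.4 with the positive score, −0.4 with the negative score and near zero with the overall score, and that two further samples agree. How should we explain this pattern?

Each rating reflects how often a person believes they do something when they can, together with how they use the scale. Because the two sets contain 40 items each, the overall score is simply the mean of the positive and negative scores. If their spreads are similar, equal and opposite covariances with conscientiousness cancel. The near-zero correlation therefore follows from the other two.

The main alternative is flattering self-description. Even if conscientiousness had no connection with actual behavior, people who present themselves favorably could claim more conscientiousness, more good habits and fewer bad ones. Further samples would repeat that bias. To generate 0.4 alone, however, it would need to correlate about 0.63 with both measures, or even more strongly with one. Rough, more plausible values of 0.3 each would yield only about 0.1. Some inflation is likely, but a complete explanation is a stretch for ratings of concrete everyday acts.

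Overlap in content is another possibility, since conscientiousness scales ask about things such as tidiness and procrastination. A few near-duplicate items could strengthen the correlations, but would have limited weight in 40-item averages spanning many domains. Dropping them would check this. A general preference for high ratings would push both correlations in the same direction, so it cannot explain their opposite signs.

The best explanation is that conscientiousness relates to which behaviors people perform regularly. More conscientious students report more desirable behaviors and fewer undesirable ones, and averaging hides both relationships, each accounting for about 16% of the variance. They are not generally more or less regular across this balanced list. The two scores should be reported separately, as associations with self-reported behavior that do not establish causal direction.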